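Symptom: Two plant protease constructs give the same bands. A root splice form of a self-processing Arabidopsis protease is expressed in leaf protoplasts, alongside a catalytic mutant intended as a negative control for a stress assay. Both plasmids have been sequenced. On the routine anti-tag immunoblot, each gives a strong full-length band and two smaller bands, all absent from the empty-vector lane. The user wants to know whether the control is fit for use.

A quick verdict that the mutant is still active could discard a perfectly good control. The mutation prevents only the enzyme's own cutting. Leaf proteases may still cleave it, and the root form may process itself less readily than the standard form. Human calpain-3 offers a parallel: in melanoma cells, its hMp84 variant and the corresponding mutant give similar intact and fragment bands, while essentially only the wild type causes damage. Other proteases are only the presumed cause there, so verify the explanation in protoplasts.

Harvest both constructs and empty vector at matched times, retaining damaged cells as a separate sample. Lyse a duplicate directly in denaturing buffer, since fragments that disappear under this treatment formed during extraction. For each construct, divide fragment signal by the sum of fragment and full-length signals. Equal values point to host proteases, a partial fall in the mutant suggests both routes, and any band lost entirely depends on the construct's activity.

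Then test a known substrate. If only the wild type cleaves it above background, keep the control.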